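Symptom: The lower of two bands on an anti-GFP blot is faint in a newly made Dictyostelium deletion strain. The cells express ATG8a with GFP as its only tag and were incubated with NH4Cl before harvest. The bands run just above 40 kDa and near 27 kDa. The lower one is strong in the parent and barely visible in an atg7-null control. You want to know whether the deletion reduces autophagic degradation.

Quantify the 27 kDa band as the cleavage product, as usual. A joined RFP-GFP fragment near 54 kDa can take its place when the reporter contains both fluorophores, but yours contains GFP alone. Your atg7-null lane also shows that its release depends on autophagy. On an unsaturated exposure, correct both bands for background and compute free GFP / (free GFP + uncleaved fusion). Compare the deletion strain with its parent under identical treatment. If the fraction stays lower in independent cultures, read that as reduced autophagic degradation.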